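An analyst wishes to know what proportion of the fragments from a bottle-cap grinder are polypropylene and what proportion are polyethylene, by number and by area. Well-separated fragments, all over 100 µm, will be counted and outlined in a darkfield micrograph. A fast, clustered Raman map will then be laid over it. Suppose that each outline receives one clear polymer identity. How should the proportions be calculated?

The natural first move is to label each outline from the map and total by polymer, and here that is correct. Fast maps can miss particles and understate area when they supply the counts and boundaries themselves, as happens with polylactide. The extent varies among laboratories, so it is checked against an optical image. This overlay already provides that check: every fragment has an identity, and all the geometry comes from the micrograph. Divide each polymer's count and optical area by the corresponding totals, and report those proportions.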